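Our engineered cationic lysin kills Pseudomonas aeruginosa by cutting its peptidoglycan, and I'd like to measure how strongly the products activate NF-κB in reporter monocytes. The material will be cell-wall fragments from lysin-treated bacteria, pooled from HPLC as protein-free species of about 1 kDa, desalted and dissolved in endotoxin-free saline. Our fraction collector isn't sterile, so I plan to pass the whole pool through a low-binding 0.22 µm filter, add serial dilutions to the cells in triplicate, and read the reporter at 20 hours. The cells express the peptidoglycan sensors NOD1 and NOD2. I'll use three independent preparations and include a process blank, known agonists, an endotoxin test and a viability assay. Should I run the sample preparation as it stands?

The preparation is suitable if it delivers the fragments to the cells without losing activity or adding a false signal.

The first possible loss is at the filter. Intact sacculi and large wall debris could be retained by a 0.22 µm membrane, but this pool contains soluble species of about 1 kDa. These are only a nanometre or two across, roughly a hundredth of the pore diameter. A cationic lysin could bind anionic wall material into larger aggregates, but the fractions are protein-free, so that route is closed. Adsorption should also be slight, since small, hydrophilic muropeptides in saline have little affinity for a low-binding membrane.

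Contamination comes next. Filtration removes bacteria picked up from the collector but passes their soluble products, along with any Pseudomonas lipopolysaccharide that survived HPLC. The endotoxin test addresses lipopolysaccharide, while the process blank reveals stimulants introduced by the equipment and handling. Desalting removes buffer salts, and the viability assay would expose toxicity from any remaining solvent.

The fragments must then reach NOD1 and NOD2, which are cytosolic. Monocytes can take up small muropeptides by endocytosis and membrane transport, and 20 hours allows time for uptake and reporter accumulation. The known agonists will show whether these cells respond. Pseudomonas peptidoglycan contains the diaminopimelate needed for NOD1 recognition, although activity at either receptor depends on where the lysin cuts. A weak response for that reason would be a real property of the pooled products.

Finally, serial dilutions will show the dose dependence, and three independent preparations will show its reproducibility. None of these risks calls for an extra step, so the sample preparation should be run as it stands.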